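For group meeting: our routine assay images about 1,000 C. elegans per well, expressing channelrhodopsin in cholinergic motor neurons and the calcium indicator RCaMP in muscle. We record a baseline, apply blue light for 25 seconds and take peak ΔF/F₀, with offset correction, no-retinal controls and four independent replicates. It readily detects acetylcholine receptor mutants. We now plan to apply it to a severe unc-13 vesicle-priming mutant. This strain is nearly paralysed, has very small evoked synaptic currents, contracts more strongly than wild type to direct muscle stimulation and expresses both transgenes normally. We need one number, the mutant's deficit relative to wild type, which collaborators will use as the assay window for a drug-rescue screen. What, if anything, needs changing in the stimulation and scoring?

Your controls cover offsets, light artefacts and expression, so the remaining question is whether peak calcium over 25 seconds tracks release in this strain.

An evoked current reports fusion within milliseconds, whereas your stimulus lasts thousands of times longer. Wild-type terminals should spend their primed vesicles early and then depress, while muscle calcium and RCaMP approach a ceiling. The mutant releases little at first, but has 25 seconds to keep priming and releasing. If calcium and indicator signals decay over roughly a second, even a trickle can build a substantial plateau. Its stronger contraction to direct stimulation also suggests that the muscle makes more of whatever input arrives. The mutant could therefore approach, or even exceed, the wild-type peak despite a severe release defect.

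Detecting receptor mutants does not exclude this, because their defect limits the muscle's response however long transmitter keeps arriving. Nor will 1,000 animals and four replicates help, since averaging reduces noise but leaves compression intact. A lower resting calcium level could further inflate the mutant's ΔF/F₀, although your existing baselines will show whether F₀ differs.

The replacement score depends on where in the response the two strains actually diverge. Onset is an unsafe choice, since excitable muscle can speed the rise as well as enlarge it. The other candidate is the period after the peak, when continued drive might outrun the mutant's supply of usable vesicles.

The facts you have cannot decide between these. It took experiments to show that release-impaired strains can rise as fast as wild type or faster, and that priming mutants tend to give themselves away by fading early. Pooled wild-type signals peak within about 20 seconds and decline over the next hundred, so you currently stop before the informative part. The evidence for this pattern is thin, and its size in your strain needs measuring.

Sustain the blue light for about 120 seconds, normalise each offset-corrected trace to its own peak, and take the mean over the final 30 seconds. Run one trial plate of both strains to verify that the mutant scores lower by well more than the replicate scatter. Then lock the protocol and hand over the wild-type minus mutant difference as the assay window. During screening, flag wells with very small or late peaks, which normalisation could make look rescued.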